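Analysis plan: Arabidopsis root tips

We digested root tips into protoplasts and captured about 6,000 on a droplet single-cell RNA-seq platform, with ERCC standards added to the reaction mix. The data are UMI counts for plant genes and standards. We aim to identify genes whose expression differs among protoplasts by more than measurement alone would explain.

We will exclude the ERCCs and calculate a Poisson baseline. Spike-ins can be much noisier in droplets than endogenous genes, whose technical noise is nearly Poisson given depth, so a fitted overdispersed curve could hide real variation.

With gene counts k_i and endogenous totals N_i across n cells, we will compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Genes will be ranked by V/M, with 1 representing noise alone. Because laboratories report mixed results, we will confirm that weakly expressed genes lie near V = M.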